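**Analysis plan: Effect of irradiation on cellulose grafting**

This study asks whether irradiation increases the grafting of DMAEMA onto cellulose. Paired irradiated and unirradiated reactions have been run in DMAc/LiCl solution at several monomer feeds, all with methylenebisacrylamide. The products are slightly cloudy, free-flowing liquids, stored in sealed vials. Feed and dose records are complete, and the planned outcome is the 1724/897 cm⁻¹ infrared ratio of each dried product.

Cloudiness with a crosslinker present suggests PDMAEMA microgel. Precipitating directly would lock it into the cellulose, potentially multiplying the ratio by ten or more and overstating irradiation's effect. Before introducing water, we will therefore dilute samples fivefold in DMAc/LiCl, centrifuge them (about 1,450 × g, 10 minutes) and filter the supernatants (10–16 µm). The primary comparison will use the ratio of the precipitated, washed and dried filtrates as a relative index. Because no general correction factor is established, we will also measure unseparated aliquots to quantify our own bias.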